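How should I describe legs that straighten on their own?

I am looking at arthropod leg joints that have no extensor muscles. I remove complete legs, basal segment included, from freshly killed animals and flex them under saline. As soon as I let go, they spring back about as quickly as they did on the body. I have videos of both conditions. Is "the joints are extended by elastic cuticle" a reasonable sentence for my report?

Not yet. Taking the leg off removes only the pressure from the trunk. A strongly narrowed coxa, the basal segment, can hold hemolymph inside without a clot, so your own bending may create the pressure that reopens the joints.

Inspect the coxal opening and film several equal bends in order, since gradual slowing may indicate leakage. Then make the two cuts that matter most.

First, remove the coxa and bend again. If a fraction of a second becomes several seconds, suspect retained fluid.

Second, isolate a joint by cutting both neighboring segments at mid-length, leaving the ends open. If it stays folded, extension was probably mainly hydraulic. If it still snaps open, elasticity is supported. In that case, cut the ventral membrane, sparing the dorsal hinge, to see whether it is the spring.

For now, write "passive extension independent of trunk pressure," with local pressure as the likely explanation. The evidence for this mechanism is limited and qualitative, and cutting causes damage, so confirmation requires measuring torque across angles at controlled pressures.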